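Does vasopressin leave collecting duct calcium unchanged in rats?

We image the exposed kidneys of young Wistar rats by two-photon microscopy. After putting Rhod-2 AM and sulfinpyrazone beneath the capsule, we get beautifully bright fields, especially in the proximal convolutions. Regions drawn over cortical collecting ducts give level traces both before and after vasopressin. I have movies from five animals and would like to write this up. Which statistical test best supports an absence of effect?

A trace reports calcium only if that particular cell contains indicator. In mice, subcapsular Rhod-2 AM labels proximal tubules and scarcely touches collecting ducts, with or without sulfinpyrazone. That evidence is qualitative and may not transfer to rats, so compare your duct cytoplasm with ducts in uninjected cortex. If they look alike, no test can support your conclusion.

Reload by micropuncture. Use a filterable green tracer to spot late-filling distal segments, then slowly deliver dye into their lumens or the neighbouring interstitium with a fine, sharp pipette. Try 100–200 µM in saline from DMSO stock, at several positions, followed by a 30-minute wait. Look for diffusely bright, undamaged duct cells around a flowing lumen.

Be ready for some cells to flash to about three times their resting fluorescence without any hormone. Record equally long periods before and after vasopressin, normalise to the troughs after background subtraction, and compare each rat's change in mean signal and peak rate with vehicle-treated animals. Follow lumen width because vasopressin alters flow, and verify silent cells with local ATP.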